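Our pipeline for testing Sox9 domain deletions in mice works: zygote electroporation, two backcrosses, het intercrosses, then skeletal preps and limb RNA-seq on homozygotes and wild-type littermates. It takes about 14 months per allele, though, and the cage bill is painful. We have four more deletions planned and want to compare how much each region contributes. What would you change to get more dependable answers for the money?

I'd screen all four deletions in cells and take only the informative ones into mice. Make three independent mouse ES clones per deletion, differentiate them to chondrocytes alongside wild-type, null and your existing alleles, and compare Alcian blue, Col2a1 and Acan. Allow about four months, and measure Sox9 protein against a retained epitope. Instability can be mistaken for domain function, while extra protein can partly compensate and distort your ranking. Culture can miss patterning defects, so keep one apparently silent allele.

For the mice, sequence-verify N1 animals and intercross N1s from different founders on an inbred background, saving a generation. If an allele overexpresses about twofold or more, also breed deletion over null from the start, using a floxed allele because Sox9 null heterozygotes die around birth. Collect E12.5 limbs and E18.5 skeletons, including heterozygotes because Sox9 is dosage sensitive, then freeze sperm and close the cages.

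Bank five or six stage-matched embryos per genotype, sequence them together, and rank alleles by effect size on shared targets and bone lengths, using whichever mutant genotype has protein nearest wild type.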